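Resin cleanup is meant to clear host material from cultured bird virus samples before sequencing. It looks adequate with a culture-adapted control, but field isolates yield few viral reads, probably because large host nucleic acids come through too. Sequencing planned from the control then falls short.

Amplitude norms are meant to tell healthy neurons from impaired ones in calcium imaging. A faster fluorescent indicator can give much smaller peaks, partly because they fall between frames, so the old norms condemn healthy animals. In both cases, a number belonging to one class is treated as universal, and predicts too much signal from another.

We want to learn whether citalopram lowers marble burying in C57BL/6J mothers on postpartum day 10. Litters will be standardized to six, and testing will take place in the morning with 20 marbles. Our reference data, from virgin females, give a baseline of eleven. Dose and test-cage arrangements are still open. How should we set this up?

The virgins correspond to the adapted control and the old indicator, so their baseline may promise more than mothers deliver. It does: dams with pups bury about one marble, in home or novel cages, and a working drug would appear inert. Resetting the norm, as imagers do, leaves no room for a fall. As in sequencing, the preparation itself must change.

1. Move the dam alone onto 5 cm of sawdust, and keep her pups warm in another room.
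2. Wait 30 minutes, add the marbles, and count those at least two-thirds covered after 20 minutes.
3. Pilot untreated dams this way, and size the groups from their scores.
4. Start with 5 mg/kg/day intraperitoneally for five days, ending 30 minutes before testing. On limited evidence, this returns separated dams almost to the floor but leaves virgins unchanged, so do not select doses in virgins.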